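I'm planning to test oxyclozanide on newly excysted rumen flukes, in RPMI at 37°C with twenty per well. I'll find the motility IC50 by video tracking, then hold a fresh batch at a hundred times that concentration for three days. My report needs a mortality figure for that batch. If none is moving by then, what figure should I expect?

You can't tell yet, because you would be observing one property and reporting another. An outward sign can appear whether or not the underlying outcome has been reached, so it tends to overcount that outcome. In ageing mutant flies, nerve branches often keep their length while their synapses decay, and measuring branches makes failing nerves seem healthy.

Your tracker similarly gives paralysed and dead flukes the same score, so entering 100% could greatly overstate mortality. I only suspect this for rumen flukes. With the related drug niclosamide, though, juvenile Fasciola hepatica can survive three motionless days at around a thousand times the motility IC50. Neither complete arrest nor a low IC50 predicts death.

Call your curve motility inhibition. After the last video, wash the same flukes and stain with fluorescein diacetate and propidium iodide. Confirm that solvent controls turn green and killed controls red, then count red-only individuals as dead. Until then, write "mortality not determined".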